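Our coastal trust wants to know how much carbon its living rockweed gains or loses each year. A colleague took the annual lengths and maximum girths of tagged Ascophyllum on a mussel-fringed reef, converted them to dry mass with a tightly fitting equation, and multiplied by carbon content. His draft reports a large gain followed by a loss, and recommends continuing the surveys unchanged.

Those carbon swings could be mussels arriving and leaving. Trapped shells widen the canopy bundle, and a tenth more girth adds about a fifth to estimated carbon. Check field photographs and flag fouled years as unreliable. Do not untangle tagged plants, because byssus-bound shoots break.

For future surveys, record length and circumference 2–3 cm above the holdfast. Regress log dry mass on the log of their product, using cleaned plants from outside the plots, and derive carbon from that. Accept the extra scatter to make years comparable.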